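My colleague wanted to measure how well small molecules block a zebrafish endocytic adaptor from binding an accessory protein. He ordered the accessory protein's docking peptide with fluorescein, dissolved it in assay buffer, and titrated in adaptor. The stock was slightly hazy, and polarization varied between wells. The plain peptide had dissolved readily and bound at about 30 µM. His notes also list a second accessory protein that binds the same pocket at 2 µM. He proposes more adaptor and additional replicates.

Label the second protein's binding fragment instead, and keep the original peptide unlabeled. The haze suggests that the dye has reduced solubility, which replicates cannot fix. Even dissolved, that weak tracer would require enough adaptor to make inhibitors look weaker.

He should check the new tracer's solubility, measure its Kd, and use enough adaptor to bind half of it. Adding the plain original peptide should then lower polarization sigmoidally toward the free-tracer value, validating the substitution and providing his positive control. Active compounds still need confirmation against the original partner.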